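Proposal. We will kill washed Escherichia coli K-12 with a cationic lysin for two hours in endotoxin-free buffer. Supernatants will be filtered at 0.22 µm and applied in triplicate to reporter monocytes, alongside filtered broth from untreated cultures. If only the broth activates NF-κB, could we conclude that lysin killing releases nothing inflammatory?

Review. Your claim covers everything released, yet some material is removed before testing. Cleanup can selectively take one form of a target, making it seem absent. Flushed mouse brains, for instance, show little early clotting, probably because loose clots wash away.

Your filter could similarly produce a false negative. With one lysin and Pseudomonas aeruginosa, 0.22 µm filtration abolishes NF-κB activation, possibly by trapping lysin-bound aggregates. For E. coli this is only a suspicion, but your broth contains no lysin and cannot dispel it.

Please assay unfiltered supernatant beside a matched filtrate. Confirm sterility by plating 100 µL, lysin neutralised, for at least one night at 37°C. If the unfiltered portion grows nothing and activates more strongly, base your conclusion on it.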